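A morpholino designed from cDNA to block translation can alter splicing, even though its target is entirely exonic.

The easy case to miss is a target spanning an exon–exon junction. The intron splits it in the pre-mRNA, so each half looks too short to matter. Yet such a morpholino can cause retention of that intron with only about 12 consecutive bases able to pair. This rests on narrow evidence from Xenopus laevis embryos, so 12 is not a threshold. How often it happens, and whether junction targets covering a start codon behave alike, are not established. One possible explanation is that partial pairing beside the splice site obstructs splicing.

A morpholino binding wholly within an internal exon can cause skipping of that exon. This happens in human muscle cells and zebrafish embryos, in the latter even with a target covering the start codon. In the human DMD gene, skipping tends to be stronger for targets nearer the exon's 5′ end. Translation blockers can also mis-splice unrelated genes in Xenopus.

Some morpholinos cause no detectable splicing change, so check yours, whatever the species.

1. Map the target onto genomic sequence. Flag any that spans or adjoins a junction, or lies in an internal exon, including in the 5′ UTR.

2. Run RT-PCR at your phenotyping dose. Prime across the nearby intron to detect a longer, retained product, and in the exons flanking a targeted internal exon to detect a shorter, skipped one. Add an intronic primer for long introns.

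3. Genomic DNA and ordinary pre-mRNA mimic retention, even on sequencing. Use DNase-treated RNA and a control without reverse transcriptase, and require enrichment over control-injected siblings. Then sequence the abnormal product.

4. Measure loss of correctly spliced product against a reference transcript. Nonsense-mediated decay can remove abnormal transcripts, so a faint band may understate the effect.

5. Confirm the phenotype with a non-overlapping morpholino, and check splicing of close paralogues.

Intronless transcripts and already spliced maternal mRNA cannot be mis-spliced. For other targets, a western blot or intronless reporter alone cannot attribute the phenotype to blocked translation.

If an abnormal product is enriched, treat the morpholino as a splice blocker that may also block translation. If only the normal product falls, the result is ambiguous: mis-spliced RNA may have decayed or failed to amplify, or the gene may simply be expressed less. If nothing changes, a large splicing effect at that site and stage is unlikely, but you still need specificity controls.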